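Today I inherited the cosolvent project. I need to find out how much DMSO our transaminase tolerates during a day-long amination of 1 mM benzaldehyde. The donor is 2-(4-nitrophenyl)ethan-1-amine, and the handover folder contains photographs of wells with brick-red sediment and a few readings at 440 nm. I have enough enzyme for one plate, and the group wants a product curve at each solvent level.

My first thought was to resuspend the sediment before each reading, but an opaque slurry would be only semi-quantitative. I need the solid in a transparent layer, which means sealing with clear adhesive film and shaking the plate bottom up, liquid against adhesive. I will turn it upright for each 440 nm reading, then invert it again. The film stays on all day, because changing it would throw away my signal.

I cannot assume the adhesive tolerates DMSO, so I will check leakage and calibrate with fully reacted 0.1–1.0 mM pyruvate at each solvent level.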